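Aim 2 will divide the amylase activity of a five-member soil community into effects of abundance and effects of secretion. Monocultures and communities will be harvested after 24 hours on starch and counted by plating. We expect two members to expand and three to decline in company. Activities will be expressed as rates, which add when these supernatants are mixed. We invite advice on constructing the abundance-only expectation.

Enzyme synergy is the obvious objection, but additive supernatant rates dispose of it. My concern is that abundance must be translated into function at population sizes never measured in isolation. If function saturates, a fixed conversion factor overstates the consequences of every rise and fall.

Since amylase can saturate, per-cell scaling could overcredit your two expanding members and undercredit the other three. Whatever failed to cancel would be mislabelled as altered secretion.

Please budget for activity-versus-density curves for all five species grown alone, covering their solo and community counts at fixed starch and harvest time. Compare saturating and proportional fits. Sum the curves at community counts to obtain P, and at solo counts to obtain S, checking S against the plain sum of measured monoculture rates. With observed activity O, report P − S as the population effect and O − P as the apparent secretion change, each with fitting and counting errors.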